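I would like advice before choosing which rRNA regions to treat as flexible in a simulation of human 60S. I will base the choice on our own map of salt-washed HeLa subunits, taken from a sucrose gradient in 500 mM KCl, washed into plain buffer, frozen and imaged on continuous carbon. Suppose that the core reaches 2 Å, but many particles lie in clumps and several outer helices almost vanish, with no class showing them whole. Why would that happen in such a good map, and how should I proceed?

Frozen, gradient-purified 60S subunits can aggregate and lose peripheral rRNA order when prepared with little sucrose, and continuous carbon does not rule this out. Your resolution mostly measures the rigid core. The faint helices could be moving or damaged, so your simulation risks inheriting a preparation effect.

Retaining sucrose reduces clumping and improves peripheral order, although the evidence is limited and the reason is unknown. It may keep particles from the air–water interface, or it may protect them during concentration or freezing. I would therefore keep it at every stage and test your preparation as follows.

1. Divide one gradient pool, and process half in your usual way.
2. Dilute the other half sixfold with 20 mM HEPES pH 7.5, 10 mM KCl, 2 mM MgCl₂, 2 mM DTT and 8.56% sucrose, leaving about 12% sucrose. Concentrate it on a 10 kDa centrifugal filter and snap-freeze it.
3. After thawing, bring it to 200 nM subunits and 1.2% sucrose using 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT.
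4. Place 4 µL on glow-discharged holey grids with 2 nm continuous carbon. Hold for 40 seconds at 4 °C and 85% humidity, blot for 2 seconds and plunge.
5. Compare aggregation on duplicate grids from each half.
6. Reconstruct both from equal particle numbers, filter to about 6 Å and examine the missing helices. Expansion segments and the L1 stalk will be weaker than the core in either map.

If the helices return, that points to preparation, and you should base the simulation on the new map. If they do not, biological disorder remains unproven. Count a region as demonstrably mobile when classification finds it intact in distinct functional positions, and otherwise enter it as unresolved.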